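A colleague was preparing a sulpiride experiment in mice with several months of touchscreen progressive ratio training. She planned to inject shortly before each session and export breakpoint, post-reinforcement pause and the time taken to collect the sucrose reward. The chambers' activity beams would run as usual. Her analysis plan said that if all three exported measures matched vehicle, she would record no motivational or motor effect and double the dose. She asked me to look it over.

Both of her motor controls come from the routine the mice have rehearsed for months. Collecting sucrose and returning to work may proceed on time under weak dopamine blockade even while spontaneous wandering declines. Weak blockade is likely here, because sulpiride reaches the brain poorly and her delay is short. Her plan could therefore declare movement normal in mice that are moving appreciably less.

I advised exporting the beams and giving them their own prediction, namely a fall despite stable task scores. She should divide front, rear and magazine counts separately by session duration, then compare them with vehicle sessions run for this drug. Lower rates with an intact breakpoint would mean that the dose is active, and her next pilot should extend the delay to around 40 minutes before any doubling. If breakpoint then drops along with all three zones, she cannot blame motivation alone.

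I added that this expectation rests on little evidence and varies with regimen. A second D2 antagonist would help her check it.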